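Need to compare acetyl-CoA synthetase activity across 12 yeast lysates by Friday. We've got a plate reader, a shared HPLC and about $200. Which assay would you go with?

I'd use the plate reader with the malate dehydrogenase and citrate synthase coupled assay, following NADH formation at 340 nm. All 12 lysates fit on one plate in triplicate with blanks. Check prices and delivery today, as you may need to borrow CoA or the enzymes to stay within $200.

- For 200 µL wells, use 100 mM Tris at pH 7.8, 10 mM L-malate, 1 mM NAD, 10 mM magnesium chloride, 8 mM ATP, 0.2 mM CoA, about 3 U/mL malate dehydrogenase and 0.5 U/mL citrate synthase.
- Add 5 to 20 µg of fresh lysate protein, let the baseline settle at 30°C, then start with 100 mM potassium acetate, enough to cover the low affinity Acs2 isoform.
- Read for 15 minutes, take the linear slope after any lag, and subtract each lysate's blank without acetate.

Try one lysate at two loadings first to confirm that the rate doubles. Harvest cultures at the same growth stage too, since glucose represses Acs1.

If the coupling enzymes can't arrive in time, use the hydroxamate endpoint assay with hydroxylamine and ferric chloride, read at 540 nm. It's cheap, though it needs more lysate. I'd book the HPLC only if background swamps the plate assay.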